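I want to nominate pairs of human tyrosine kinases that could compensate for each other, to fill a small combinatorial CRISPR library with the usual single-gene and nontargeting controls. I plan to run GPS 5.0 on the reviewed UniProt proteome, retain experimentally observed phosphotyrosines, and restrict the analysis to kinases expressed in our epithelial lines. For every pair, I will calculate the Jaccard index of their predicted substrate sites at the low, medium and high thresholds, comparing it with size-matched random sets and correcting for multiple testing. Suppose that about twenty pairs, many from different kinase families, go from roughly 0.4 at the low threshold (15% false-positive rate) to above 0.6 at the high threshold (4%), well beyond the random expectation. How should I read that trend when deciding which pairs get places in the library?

Tightening the threshold ought to lower the overlap. Two independent predictors passing 15% of sites would give a Jaccard index near 0.08, falling to about 0.02 at 4%. Even two similar predictors should usually agree less in their extreme tails, because small scoring differences push sites across the cutoff. A rise from 0.4 to above 0.6 means that the sites distinguishing the kinases drop out faster than a shared core, so I need to know what that core is.

It is tempting to call it their most reliable common substrates. But GPS scores a peptide by its resemblance to known sites, so a stricter cutoff increasingly favors the training peptides and their close relatives. Heavily studied phosphotyrosines are often annotated to several kinases, and by keeping only observed sites I have enriched for them. Past some point, greater stringency may tell me less about kinase preference and more about shared annotation. Generic acidic motifs that score well for many tyrosine kinases could survive in the same way.

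Shrinking set size alone is not the explanation, since my random sets are matched for size, and the correction makes chance unlikely. However, random sets share neither training data nor motifs, so beating them says little here. Close paralogs might share a top tier of sites through conserved catalytic domains, but many of my pairs cross families. Unrelated kinases can truly converge on the same adaptors, and that can produce compensation, yet this trend cannot separate convergence from common training examples. Expression in the same lines only makes compensation possible.

I am fairly sure the rise should earn no pair a place, though less sure whether shared training sites or generic motifs contribute more. I will recompute the overlaps after removing the training sites and their near copies, using curated kinase substrate annotations as a stand-in if necessary. I will also judge each pair against the overlaps its members have with all the other expressed tyrosine kinases, which discounts broadly shared motifs. Places will go to the pairs that remain unusually similar across thresholds, whether their index rises or falls, and these twenty will compete on the same terms as the rest.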